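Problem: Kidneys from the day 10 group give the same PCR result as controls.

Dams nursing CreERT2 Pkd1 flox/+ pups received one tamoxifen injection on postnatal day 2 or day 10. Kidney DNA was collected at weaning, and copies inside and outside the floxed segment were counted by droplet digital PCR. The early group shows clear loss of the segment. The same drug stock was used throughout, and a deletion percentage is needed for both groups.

Deletion may be below detection. Measured values can fall much faster than growth predicts, so plan for 1% or less after week one. That shifts the inside/outside ratio by only 0.005, and retained circles of excised DNA can hide further deletion. Run a calibrated recombined-junction assay on Pkd1 for each induction day, with uninduced controls. Load about 100 ng per well and merge wells until you reach 100 positives. Meanwhile, report the late result as an upper bound assuming no circles. Evidence for exact late values is thin, so rely on your own measurement.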